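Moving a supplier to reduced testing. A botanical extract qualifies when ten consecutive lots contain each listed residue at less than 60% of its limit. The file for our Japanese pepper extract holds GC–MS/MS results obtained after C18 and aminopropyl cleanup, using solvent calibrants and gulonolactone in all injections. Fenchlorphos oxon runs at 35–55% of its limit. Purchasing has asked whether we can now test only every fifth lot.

1. Defer the decision. Against solvent calibrants, fenchlorphos oxon and paraoxon-methyl can show only about half of what is present. Gulonolactone helps some pesticides, but in combination with herbal matrix it may depress these two.
2. Double their readings provisionally, leaving other oxons alone. This file becomes 70–110% of the limit, so the supplier may not qualify. Hold any lot that originally read above roughly half the limit.
3. Measure the bias, because the factor rests on limited evidence. Run solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C) at equivalent levels around the limit, in triplicate, with and without protectant. Subtract unspiked responses.
4. Locate the loss so that you fix the right stage. Low B/A implicates the measurement, while low C/B implicates the preparation.
5. For measurement losses, try omitting protectant for the affected analytes or calibrating in matrix. Demand 70–120% apparent recovery and RSD no greater than 20%, and confirm with a separate spike at the limit.
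6. Requantify retained samples before applying the 60% rule, since skipped lots will get no further check.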